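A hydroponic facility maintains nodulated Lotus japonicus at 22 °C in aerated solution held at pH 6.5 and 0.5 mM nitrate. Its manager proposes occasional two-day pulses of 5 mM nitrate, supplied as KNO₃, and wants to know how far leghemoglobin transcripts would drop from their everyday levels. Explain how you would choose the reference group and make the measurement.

Model answer. These plants meet the test substance before the test begins. Such prior exposure can use up part of a response, making the substance seem weaker than it is. Human UDP-glucose dehydrogenase made in bacteria, for example, arrives carrying a mimic of its natural inhibitor, so the supposedly uninhibited enzyme is already restrained. Likewise, two days at 0.5 mM nitrate can roughly halve some leghemoglobin transcripts.

An error arises, though, only if that baseline is taken to represent no exposure. The manager is asking about a departure from everyday conditions, so any existing repression belongs in the baseline.

Use plants on the ordinary solution as the reference. Raise a second group to 5 mM for two days, and give a third matching KCl. Harvest all at one age, measure each gene separately, and report the result as 5 versus 0.5 mM nitrate.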